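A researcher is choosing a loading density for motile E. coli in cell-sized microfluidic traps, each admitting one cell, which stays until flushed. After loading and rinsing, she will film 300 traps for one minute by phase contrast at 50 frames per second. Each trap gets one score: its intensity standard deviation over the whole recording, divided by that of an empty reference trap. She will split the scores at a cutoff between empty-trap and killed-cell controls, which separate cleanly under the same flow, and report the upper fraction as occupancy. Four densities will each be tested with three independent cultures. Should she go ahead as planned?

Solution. The quantity needed is the fraction of traps containing a cell, so the score only has to distinguish occupied from empty. It does not have to measure swimming.

The most obvious way for a fluctuation score to fail is by missing cells that stop moving. A culture of motile E. coli always includes some non-swimmers, and calling their traps empty would underestimate loading. However, the cutoff is set using killed cells, which have no active motility and still separate cleanly from empty traps under the same flow. A live cell that stops swimming should resemble that control, while an active one should generally fluctuate more. Both fall on the occupied side.

Rapid movement could in principle blur the signal away. At roughly 25 micrometres per second, a free swimmer covers about half a micrometre between frames, less than its own length, and this cell is confined. The standard deviation also does not require the motion to be tracked, and 3,000 frames sample it amply.

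Collapsing a whole minute into one number would mislead if cells came and went, since a brief visit could score as highly as continuous residence. Here the traps retain their cells until flushed, and filming follows rinsing, so occupancy should be effectively constant during the recording. Each trap admits only one cell, which also removes the worry that higher densities conceal multiple occupants behind a single positive score.

Finally, a noisy reference trap would rescale the scores, but a shared divisor leaves their order unchanged, and the controls show that background variation is small enough for a cutoff to work. With 300 traps, the counting standard error is at most about three percentage points per run, and three independent cultures will show the biological variation at each density.

She should go ahead as planned. The control already covers the hardest cell to detect, so she can be confident that the upper fraction is adequate for choosing a loading density.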